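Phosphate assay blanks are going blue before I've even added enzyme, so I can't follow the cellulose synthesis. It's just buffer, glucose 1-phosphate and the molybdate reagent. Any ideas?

Most likely the acidic molybdate reagent is hydrolysing your glucose 1-phosphate, which is very acid labile. Free phosphate in the stock is the next suspect.

Test reagent with water, with buffer, and with buffer plus substrate, reading immediately and every few minutes for 20 minutes alongside a phosphate standard.

1. If only the substrate tube turns blue and keeps darkening after the standard levels off, it is hydrolysis. Switch to a mild assay such as the Saheki method, which uses zinc acetate, molybdate and ascorbate at about pH 5. To keep your present assay, avoid heating and read at a short, fixed time.
2. If the substrate tube develops like the standard and then plateaus, the stock contains phosphate. Just 1% in 100 mM substrate gives 1 mM. Use a fresh or purer lot, and freeze aliquots near neutral pH.
3. If the water or buffer tube turns blue, suspect contamination or old reagent. Remake both in fresh plasticware, using a phosphate-free buffer such as HEPES.

Dilute samples into the standard range, make standards with matching substrate, and subtract an enzyme-free blank at each time point. Spin out the cellulose before assaying, since it scatters light. If the background still swamps the signal, follow primer consumption by HPLC or weigh the washed, dried product.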